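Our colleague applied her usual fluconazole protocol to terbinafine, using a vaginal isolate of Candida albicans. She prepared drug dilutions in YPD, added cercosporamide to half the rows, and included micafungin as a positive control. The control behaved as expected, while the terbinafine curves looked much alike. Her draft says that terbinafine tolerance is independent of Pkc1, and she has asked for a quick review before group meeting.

The conclusion should wait for a repeat with staurosporine. Cercosporamide can give a false negative with terbinafine, despite working with fluconazole, which targets the same pathway. It reportedly even lets hypersensitive mutants resist terbinafine. Her micafungin control shows that the stock is active, but compatibility has to be established for each partner.

This interference is not widely documented, and its mechanism is unknown. She can look for it by adding cercosporamide to a hypersensitive strain at an inhibitory terbinafine concentration. Restored growth would make her negative uninformative.

For the repeat, she should titrate staurosporine in twofold steps across roughly 5 to 1,000 ng/mL and use the highest dose maintaining about 90% growth. Paired terbinafine gradients should include weakly inhibitory concentrations and be read at OD600 after 48 hours at 30°C. After blank subtraction, she should scale each to its own terbinafine-free control and compare the lowest concentrations cutting growth by 80%. A reduction would support Pkc1 involvement, though staurosporine's broad activity makes genetic confirmation necessary.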